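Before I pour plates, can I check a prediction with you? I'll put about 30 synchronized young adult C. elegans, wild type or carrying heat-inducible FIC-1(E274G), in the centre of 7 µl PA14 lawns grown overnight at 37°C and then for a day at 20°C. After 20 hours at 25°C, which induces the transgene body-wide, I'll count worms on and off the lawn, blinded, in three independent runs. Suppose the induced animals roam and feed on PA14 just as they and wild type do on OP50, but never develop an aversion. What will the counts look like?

My first thought is that a worm can stay on a lawn either because it has no aversion or because it cannot leave. Body-wide FIC-1(E274G) could conceivably impair movement, but it would have to be severe to trap an adult on a lawn only millimetres across for 20 hours. You specify normal roaming and feeding on PA14, which removes that explanation.

I also wonder whether infection could immobilize the animals that stay. Lawns grown this way are virulent, but slow killing on standard assay agar generally takes days. At 20 hours I would expect few deaths, and I would record any unresponsive animals separately.

Would normal roaming itself put many worms outside so small a lawn? They will cross the edge occasionally, but worms on acceptable food turn back and spend most of their time feeding. Thirty adults are unlikely to exhaust this lawn overnight.

So I expect the induced animals to remain mostly on the lawn, much as they would on OP50, while most wild type have left. As rough estimates, that means 25 to 30 of 30 transgenic worms on the lawn, against 3 to 12 wild type. Your counts should show the avoidance defect clearly.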